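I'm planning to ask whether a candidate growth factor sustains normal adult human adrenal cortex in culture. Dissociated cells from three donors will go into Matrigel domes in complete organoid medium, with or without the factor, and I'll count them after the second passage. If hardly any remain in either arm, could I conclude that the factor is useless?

Best answer: Both arms share a constraint, which is that slowly dividing cells are held apart. Gels reward cells that can found an organoid alone, and probably frustrate those that build one collectively. If the format causes the loss, a helpful treatment can look inert.

Adult adrenocortical cells rely on aggregation. In Matrigel they grow adherently and mostly disappear at passaging, so your result wouldn't justify discarding the factor.

Run the comparison in matrix-free suspension, where these cells assemble themselves and expand. Treat 24-well plates with 1.6% Pluronic F-127 for two hours, rinse twice with PBS, and add about 30,000 cells per well. Keep the floating clusters at each feed. Compare cells recovered per cell seeded within each donor, through passage three, after which expansion falls markedly. A negative result becomes informative once your controls are growing.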